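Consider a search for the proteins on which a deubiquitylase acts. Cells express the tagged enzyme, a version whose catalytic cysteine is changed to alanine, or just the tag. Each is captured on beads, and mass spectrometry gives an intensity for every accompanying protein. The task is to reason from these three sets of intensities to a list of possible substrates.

A substrate's signal is roughly background plus bait amount × fraction of sites available × substrate retention per available site. Removing catalysis can raise retention, but if free ubiquitin occupies the mutant, availability may approach zero. The mutant signal then falls to background while wild type can still bind. A substrate's mutant/wild-type ratio can therefore lie on either side of one.

Consequently, test each bait against tag alone (initially twofold, 5% false discovery rate) and keep both lists, including wild-type-only binders. Occupancy remains an inferred cause, so look for mutant-specific free ubiquitin by blotting.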